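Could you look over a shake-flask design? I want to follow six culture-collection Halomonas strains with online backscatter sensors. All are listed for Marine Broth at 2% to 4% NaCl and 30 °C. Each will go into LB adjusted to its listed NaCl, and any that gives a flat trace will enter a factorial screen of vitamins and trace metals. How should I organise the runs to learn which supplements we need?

Put a salt change ahead of the factorial. About a fifth of Halomonas strains fail in LB at their listed NaCl, chiefly those listed, like yours, at 5% or below. Around three quarters of those low-salt failures grow once NaCl alone reaches 8%, so a flat trace could send you screening supplements for a strain that needs none.

Make the first flasks with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, and run them at 28 °C. Preculture in that medium beside a Marine Broth viability control, giving frozen stocks up to 14 days. Retry weak or absent growers at 20 g NaCl per litre.

Confirm positives by subculturing in the same medium from OD600 0.05, read against a matching blank. The proportions above rest mainly on microplate turbidity, so use these offline readings to check your backscatter traces too.

Reserve supplement testing for strains that fail at both levels and still fail in LB when inoculated as washed, growing cells. Start all six at 8%.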